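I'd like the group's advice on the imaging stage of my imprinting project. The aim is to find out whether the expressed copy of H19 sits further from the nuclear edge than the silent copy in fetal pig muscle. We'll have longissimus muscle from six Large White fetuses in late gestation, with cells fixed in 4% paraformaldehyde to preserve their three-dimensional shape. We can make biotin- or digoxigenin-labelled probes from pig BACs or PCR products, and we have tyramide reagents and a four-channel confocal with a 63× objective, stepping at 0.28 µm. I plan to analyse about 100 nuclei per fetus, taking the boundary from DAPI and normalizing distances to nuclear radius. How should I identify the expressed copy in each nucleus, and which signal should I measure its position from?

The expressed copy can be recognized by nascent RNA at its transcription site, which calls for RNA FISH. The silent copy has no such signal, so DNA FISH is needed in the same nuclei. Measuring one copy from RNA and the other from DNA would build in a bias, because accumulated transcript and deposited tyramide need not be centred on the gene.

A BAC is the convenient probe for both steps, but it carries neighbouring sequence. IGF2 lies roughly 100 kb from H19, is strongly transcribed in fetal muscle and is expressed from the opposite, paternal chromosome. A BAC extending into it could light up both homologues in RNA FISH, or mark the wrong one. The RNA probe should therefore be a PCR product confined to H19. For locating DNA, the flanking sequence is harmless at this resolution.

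Does a probe specific for H19 necessarily find its transcription site? It identifies the molecule, but a compact store of finished RNA would look just like nascent transcript. Only the distance to the DNA signals can expose that, so the tag needs testing before it is used to select nuclei.

Nothing stated predicts the result. Limited experimental evidence from this tissue indicates that single H19 spots usually sit away from both copies, sometimes by more than 2 µm, whereas IGF2 spots stay at their locus. The reason is uncertain, and other tissues may differ. A pilot of about 50 nuclei per transcript, counting spots within 1 µm of a DNA signal, will check both behaviours here.

The plan should accordingly turn the neighbouring gene to advantage. Detect IGF2 RNA with its own digoxigenin-labelled PCR probe and tyramide, whose deposit survives denaturation. Treat with RNase, denature and hybridize the biotinylated BAC. The DNA spot carrying IGF2 RNA is paternal and presumably silent for H19, while the other is the presumed expressed copy. Report that assignment as an inference from imprinting. Measure both positions from the three-dimensional DNA centroids to the DAPI edge, normalize to radius, and compare within nuclei, treating each fetus as a replicate.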